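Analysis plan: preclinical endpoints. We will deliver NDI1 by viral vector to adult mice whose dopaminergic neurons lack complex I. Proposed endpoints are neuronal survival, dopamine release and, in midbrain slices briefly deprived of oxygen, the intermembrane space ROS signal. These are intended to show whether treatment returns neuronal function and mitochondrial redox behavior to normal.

Add the direction of the matrix response to hypoxia as an endpoint. In mouse glomus cells, NDI1 turns a matrix ROS fall into a rise while function and the intermembrane signal look normal. Neurons treated in adulthood may or may not follow suit.

We will image matrix-targeted roGFP (400/484 nm excitation, no GFP reporter) before, during and after hypoxia in treated, untreated and NDI1-free wild-type slices, then verify responsiveness with 0.1 mM hydrogen peroxide. If function recovers but the matrix departs from wild type, we will report functional rescue with altered matrix redox signaling.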